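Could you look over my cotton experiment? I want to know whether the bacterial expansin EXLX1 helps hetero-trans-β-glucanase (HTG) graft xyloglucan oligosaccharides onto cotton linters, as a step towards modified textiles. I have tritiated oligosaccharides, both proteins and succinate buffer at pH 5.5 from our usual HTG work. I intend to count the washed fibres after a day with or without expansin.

Your buffer sits at HTG's optimum, exactly where expansin's stimulation is insignificant, so you could wrongly conclude that cotton does not respond. Begin at pH 4.5, where stimulation tends to be strongest, and include 5.5, 6 and 6.8, expecting moderate effects at the last two. Subtract inactive-HTG blanks, divide counts with expansin by counts without, and take the pH with the best reproducible ratio. Evidence is sparse, so let your own fibres decide. Include 0.33 mg/ml bovine serum albumin throughout, because it masks nonspecific protein effects while true stimulation survives even a large excess.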